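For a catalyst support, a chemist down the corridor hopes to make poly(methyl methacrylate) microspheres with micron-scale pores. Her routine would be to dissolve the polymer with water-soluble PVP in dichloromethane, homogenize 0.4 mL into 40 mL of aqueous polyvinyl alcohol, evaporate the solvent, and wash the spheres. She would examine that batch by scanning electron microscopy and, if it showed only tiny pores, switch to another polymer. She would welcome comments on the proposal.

Her polymer solution amounts to just 1% of the bath volume. In a different system, the polyester PLGA blended 80/20 with PVP in dichloromethane, that ratio gives submicron pores, whereas 2–2.5% gives micron-scale ones and 3% or more gives small ones or none. Whether this carries over to her acrylic is an open question. If it does, she could discard a suitable polymer on the strength of one badly placed batch.

She should take 2% as her starting point and prepare four emulsions, with 0.4, 0.8, 1.0 and 1.2 mL in 40 mL baths. These cover 1%, 2%, 2.5% and 3%. All should share one stock, one homogenizer speed and the same type of vessel. She should measure pores on both intact and fractured spheres, since a skin can conceal a porous interior.

If an end of the series gives the widest pores, she should extend it that way. If the batches are indistinguishable, she should keep one of those ratios and vary the PVP fraction. If a middle batch is best, she should repeat it and adopt that ratio.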